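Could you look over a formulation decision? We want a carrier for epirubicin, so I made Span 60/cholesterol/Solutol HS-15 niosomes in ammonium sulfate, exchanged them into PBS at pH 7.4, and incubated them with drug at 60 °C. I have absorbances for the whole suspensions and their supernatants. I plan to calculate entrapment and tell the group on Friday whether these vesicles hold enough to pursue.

A verdict from those readings could reject a usable carrier. These niosomes take up doxorubicin better unheated, apparently because 60 °C drains the gradient that draws drug in. Epirubicin may behave similarly, but that needs checking.

Exchange fresh vesicles into 0.1 M Tris, pH 9.0, which can roughly double doxorubicin entrapment over PBS. Add epirubicin and keep them dark at room temperature, sampling at 15, 30 and 60 minutes alongside your original conditions. Include vesicles with Tris on both sides to reveal uptake without a gradient, and spin drug alone to detect precipitation.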